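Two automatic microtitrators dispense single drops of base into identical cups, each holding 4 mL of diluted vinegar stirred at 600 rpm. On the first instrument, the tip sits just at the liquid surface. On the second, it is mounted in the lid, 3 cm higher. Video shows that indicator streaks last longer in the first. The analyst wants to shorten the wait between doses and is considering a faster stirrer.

Streaks arise because each drop stays concentrated until the circulation spreads it. Their lifetime reflects both how the drop enters and how the liquid moves.

**1. Why might equal stirring give unequal waits?**

A falling drop probably penetrates into the circulation, whereas one released at the surface lingers. A few centimetres can cut mixing time about five- to eightfold, while doubling speed gives about three- to fivefold. Raising the tip could rival the new stirrer.

**2. Could the analyst raise the tip and stir gently?**

That is unsafe to assume, because the advantage can disappear when circulation is weak.

**3. How should the settings be chosen?**

Test three clamped heights at each of three speeds. Film a drop of equivalent base entering acidified indicator, at least four times per pairing. Time the 95% approach of the spatial standard deviation of normalised green intensity to its final value, and judge differences against replicate scatter. This check matters because the mechanism is unconfirmed and the ratios may differ in titration cups.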